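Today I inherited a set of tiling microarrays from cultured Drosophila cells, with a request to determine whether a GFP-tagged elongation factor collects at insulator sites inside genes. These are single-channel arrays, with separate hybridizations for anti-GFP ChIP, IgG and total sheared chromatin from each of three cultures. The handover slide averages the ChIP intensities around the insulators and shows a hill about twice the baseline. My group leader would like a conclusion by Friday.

What would that hill look like if the antibody had selected nothing? It might look the same. Insulator chromatin may fragment and be recovered more easily than its surroundings, enough to give a two- or threefold rise. That happens in the tube, so arrays inherit it just as sequencing does. IgG near the array's background would not reassure me. The total chromatin arrays are my input, and they matter most.

First I'll verify that each input came from the same preparation as its ChIP and was amplified and labeled the same way. Then I'll give every insulator an unbound partner in the same transcript, equally far from the corresponding splice site. Those partners control for position, but they need their own input profile because their chromatin may differ.

After processing the arrays identically, I'll average log2 intensities in bins wide enough to hold several probes and draw four curves: ChIP and input, at insulators and partners. For each culture and bin, I'll use those log values to calculate log2 R = (ChIP − input at insulators) − (ChIP − input at partners).

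Intensities aren't counts, so Fisher's exact test is out. I'll build a null distribution by swapping labels within pairs, keeping each location's ChIP and input attached. I'll also compare the center with flanks of equal total width, check agreement among cultures, and make sure the factor's known target genes stay enriched.

If log2 R sits near zero, Friday's answer is that we detect no average enrichment beyond input. If it's positive, I'll look at whether the input curve sags there. Even without a sag, I can't yet call it occupancy, because heavily transcribed genes can precipitate nonspecifically. I'd ask for the same anti-GFP ChIP in untagged cells and require the enrichment to go away.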